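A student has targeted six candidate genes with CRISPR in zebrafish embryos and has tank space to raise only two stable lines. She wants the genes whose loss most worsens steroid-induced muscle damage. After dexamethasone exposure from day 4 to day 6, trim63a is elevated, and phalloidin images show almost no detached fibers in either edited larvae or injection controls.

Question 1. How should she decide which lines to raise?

Answer 1. She should treat fresh larvae and put them through an hour of free swimming at 39 °C immediately before anesthetizing and fixing them. Each target and the injection control need drug and vehicle groups, both heated and left at 28.5 °C. After counting detached fibers on coded samples, she should favor targets that increase damage beyond that in heated, drug-treated injection controls.

Question 2. Why can her existing images not settle the choice?

Answer 2. Atrophying muscle can look intact, probably because sedentary larvae seldom pull hard enough to detach it. With every score near zero, an important gene resembles an irrelevant one. Heat provokes swimming and exposes the weakness, although direct stress on proteins may also contribute.

Question 3. What should she verify before committing the tanks?

Answer 3. The settings are not widely validated, so she should confirm that heated injection controls show mild damage with dexamethasone and hardly any without it. Edited larvae should swim about as much as controls. If they tear after vehicle and heat, they have fragility that does not depend on the steroid.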